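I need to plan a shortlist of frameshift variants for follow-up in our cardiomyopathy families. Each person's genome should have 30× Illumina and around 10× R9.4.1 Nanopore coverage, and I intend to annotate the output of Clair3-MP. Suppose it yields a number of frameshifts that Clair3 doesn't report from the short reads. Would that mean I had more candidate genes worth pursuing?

I should build the shortlist from Illumina-only calls and treat those extra frameshifts as unconfirmed. At my depths, the joint pipeline roughly triples overall error, and indels are its persistent weakness, so extra calls could easily be mistakes. Since labs disagree in their results, I'll check a truth chromosome from a sample outside the training set, at my coverage and chemistry. I'll compare 1 − F1 for joint and best single-platform calls, separating indels from SNPs. Unless joint indel error is lower in coding regions, the Illumina calls will decide which genes we pursue.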